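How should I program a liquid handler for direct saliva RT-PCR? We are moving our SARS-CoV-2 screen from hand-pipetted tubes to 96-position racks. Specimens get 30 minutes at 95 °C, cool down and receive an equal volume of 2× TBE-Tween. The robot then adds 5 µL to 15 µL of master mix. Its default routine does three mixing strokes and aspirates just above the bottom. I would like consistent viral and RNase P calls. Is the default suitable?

Change both settings. Those strokes stir up debris, and a low tip collects it. With no purification step, that material can delay amplification enough to make a positive read negative, probably through inhibition.

Mix once, at buffer addition. Put the rack on the deck and program a pause of at least five minutes at room temperature. Disable shaking and pre-aspiration mixing, including between replicates, and set the tip to draw from the upper liquid, well above your tallest sediment. Restart the timer if a jolt stirs anything up.

Not every lab sees the same results, so verify this on your deck. Add inactivated virus to a few dozen unpooled negative salivas before heating, at roughly a million copies per mL. Run replicates under both programs and compare Ct values and detection rates.

Finally, don't let your software treat RNase P as proof of a true negative. It can amplify normally in a settled specimen whose viral signal has vanished. A separately spiked aliquot is a better check. Route spike failures and suspicious negatives to extraction or swabbing.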